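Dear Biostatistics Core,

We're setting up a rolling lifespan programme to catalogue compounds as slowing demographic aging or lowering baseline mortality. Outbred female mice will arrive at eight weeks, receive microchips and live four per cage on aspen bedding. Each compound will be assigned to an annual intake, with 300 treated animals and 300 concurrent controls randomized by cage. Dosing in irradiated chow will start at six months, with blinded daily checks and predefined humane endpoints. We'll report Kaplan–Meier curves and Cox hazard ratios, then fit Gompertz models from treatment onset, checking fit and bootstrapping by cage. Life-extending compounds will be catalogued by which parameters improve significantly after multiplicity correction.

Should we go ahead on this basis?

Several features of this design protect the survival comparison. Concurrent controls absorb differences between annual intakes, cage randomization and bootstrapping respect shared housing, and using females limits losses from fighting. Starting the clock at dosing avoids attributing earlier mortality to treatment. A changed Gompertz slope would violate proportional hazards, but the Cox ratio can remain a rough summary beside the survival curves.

The catalogue makes a stronger claim, that the division of benefit between slope and baseline belongs to the compound. Would another intake give the same division? Each compound is tested only once, so the design cannot say.

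Baseline mortality is extrapolated to six months, when few mice die, and it trades off against the slope. For the same overall benefit, extra early deaths among treated mice raise the fitted baseline and flatten the slope, resembling slower aging. Unusually few push the fit the other way. Changes in chow, husbandry or the outbred stock could alter when a compound helps while barely changing its hazard ratio. Concurrent controls remove shifts common to both arms, but not changes in the treatment response. Cage bootstrapping also sees only variation within that intake, so even a highly significant split with tight intervals might not recur.

The programme should go ahead with independent replication required before classification. After one cohort, report the survival benefit and give both parameters as descriptions of that cohort only. Repeat each life-extending compound in at least one separate intake, fit the cohorts separately, and assign a label only if the parameter effects recur with similar direction and size.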